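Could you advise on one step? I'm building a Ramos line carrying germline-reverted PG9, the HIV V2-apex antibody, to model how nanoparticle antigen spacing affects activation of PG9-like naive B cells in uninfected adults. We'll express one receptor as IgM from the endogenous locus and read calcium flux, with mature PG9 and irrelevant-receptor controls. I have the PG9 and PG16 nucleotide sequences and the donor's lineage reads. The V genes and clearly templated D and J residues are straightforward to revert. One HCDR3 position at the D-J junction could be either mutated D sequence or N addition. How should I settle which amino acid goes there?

The usual route would be to build a tree from PG9, PG16 and the lineage reads, then take the most probable ancestral codon. Early branches retaining the D-encoded base would favour later mutation. If every read agrees, however, N addition remains hard to distinguish from a mutation that preceded all sampled branches.

Suppose that reconstruction were perfect, though. It would identify the residue in one cell in one donor, whose descendants were then selected by infection. You want to model naive cells in uninfected adults, and they do not inherit that junction. Each makes its own through trimming and N addition, so the historically correct residue could be unusual among the cells you care about. More reads from the same lineage cannot reveal that, because they all descend from a single rearrangement.

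Could one position matter enough? PG9 depends heavily on its long, anionic, tyrosine-sulfated HCDR3, and a junctional change could alter loop shape, charge or nearby sulfation. With the reverted receptor probably binding weakly, a modest affinity shift could change which spacings trigger calcium flux. That is a risk, and your mature and irrelevant controls would not expose it, since neither shows whether the test receptor is typical.

The practical objection is that close PG9 matches are very rare in naive repertoires. You need only comparable junctions, however, which are much more plentiful: long HCDR3s using the same D segment, reading frame and J segment. The other untemplated positions will remain donor-derived, so your line will still be one example of the class.

I would choose the residue from public naive IgM repertoires of uninfected adults. Align comparable junctions on the D motif, match the distance to J, count each rearrangement once, and take the amino acid most consistently common across donors. If it differs from the lineage's best guess, compare both for binding to your nanoparticle before editing Ramos. I am fairly sure this is the right reference population, though less sure that one residue will clearly dominate.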